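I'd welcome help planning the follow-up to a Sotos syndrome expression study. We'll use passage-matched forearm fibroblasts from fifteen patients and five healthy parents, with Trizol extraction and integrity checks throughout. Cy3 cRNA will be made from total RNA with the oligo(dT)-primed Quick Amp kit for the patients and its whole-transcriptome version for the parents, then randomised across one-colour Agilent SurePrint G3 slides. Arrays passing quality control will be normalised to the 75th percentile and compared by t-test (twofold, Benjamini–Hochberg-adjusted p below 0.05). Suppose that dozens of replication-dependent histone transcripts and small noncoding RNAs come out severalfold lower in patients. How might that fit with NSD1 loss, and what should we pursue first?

My first thought is that NSD1 deposits H3K36me2, so its loss could alter chromatin and proliferation, and fewer S-phase cells would mean less histone mRNA. But I notice what these two classes of hits share. Replication-dependent histone mRNAs end in a stem-loop instead of a poly(A) tail, and most mature small noncoding RNAs also lack a tail.

That matters because the patients' RNA is primed with oligo(dT), which copies such transcripts poorly, while the parents' whole-transcriptome kit includes random priming, which captures them. This can easily produce severalfold differences, in exactly the direction described. Kit and diagnosis coincide completely, so no statistical adjustment can separate them. Randomising slides comes after the bias is introduced, percentile normalisation cannot fix particular transcript classes, and every integrity check would pass.

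Could slower growth still contribute? If so, I'd expect polyadenylated proliferation markers such as MKI67, TOP2A and CCNA2 to fall too. If those and the polyadenylated histone variants hold steady, priming explains the pattern well, although even these comparisons carry some kit bias.

I would read this result as a labelling artefact and would not build an NSD1 mechanism on it. The first thing to do is label all twenty samples with one kit, in mixed batches, using the whole-transcriptome version if these RNAs interest you. If the arrays have already been run, test several hits by random-primed RT-qPCR in both groups, and label a few parental RNAs with both kits. I expect the kit alone to reproduce the signature, and most of the patient difference to disappear.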